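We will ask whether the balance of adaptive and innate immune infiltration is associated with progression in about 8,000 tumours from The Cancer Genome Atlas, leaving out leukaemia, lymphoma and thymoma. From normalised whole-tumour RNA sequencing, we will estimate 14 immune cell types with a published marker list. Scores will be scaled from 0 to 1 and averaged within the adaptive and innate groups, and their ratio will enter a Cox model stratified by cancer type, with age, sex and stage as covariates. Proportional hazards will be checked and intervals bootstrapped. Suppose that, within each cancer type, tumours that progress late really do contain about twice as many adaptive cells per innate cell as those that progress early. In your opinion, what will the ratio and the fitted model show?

Let's imagine we get the wrong answer despite sound proportional hazards and tight bootstrap intervals. Neither check sees whether the marker RNA came from immune cells, so could cancer cells have supplied it? Some markers do leak, but we have excluded the cancers where the malignant or native tissue most obviously expresses them. We also average several cell types and compare patients within cancer type. To erase a twofold difference, tumour expression would have to dominate many markers or track progression in the opposing direction. Some dilution is much more likely.

Working back from the ratio, we also meet the scaling. Putting scores between 0 and 1 changes their zero points and weights rare and common cell types alike, so we lose the literal cells-per-cell meaning. Still, more adaptive cells raise the numerator and more innate cells raise the denominator. Near-zero denominators could create influential outliers, but averaging several innate scores should make those uncommon.

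So we should see higher ratios in late-progressing tumours and a hazard ratio below 1 for an increasing ratio, very probably with an interval excluding 1 in 8,000 tumours. We shouldn't expect the score to double or the hazard ratio to equal 0.5, because both depend on the scale. Reporting it per standard deviation will make the association with longer progression-free time easier to read.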